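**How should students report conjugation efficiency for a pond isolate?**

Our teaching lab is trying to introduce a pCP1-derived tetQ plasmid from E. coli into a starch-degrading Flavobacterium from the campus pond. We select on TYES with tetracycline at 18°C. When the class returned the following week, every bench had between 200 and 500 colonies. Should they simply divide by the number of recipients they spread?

Hold off on dividing. Under those conditions, its relative F. psychrophilum can give hundreds of false positives within a week, so your counts do not demonstrate transfer. Whether your isolate does this is unknown. Repeat with an otherwise identical mating whose donor lacks the plasmid.

If that plate stays clear and restreaked candidates yield plasmid, keep tetracycline. If it fills up, substitute aac(6′)-aph(2″) for the tetQ coding sequence and try gentamicin with the same control. For F. psychrophilum, 10 µg/mL should select cleanly in about 3–4 days, but check your isolate's susceptibility.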